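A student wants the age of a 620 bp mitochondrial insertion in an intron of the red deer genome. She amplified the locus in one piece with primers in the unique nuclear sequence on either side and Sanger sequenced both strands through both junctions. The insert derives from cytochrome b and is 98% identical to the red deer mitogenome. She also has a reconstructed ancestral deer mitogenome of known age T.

An insertion inherits the mitochondrial substitutions made before its transfer, then changes slowly. If it carries the modern base at a fraction f of sites separating ancestral and modern mitogenomes, it left about fT years after the ancestor. Its age is therefore (1 − f) × T.

This reasoning fails if assembly or polishing substitutes bases from abundant mitochondrial reads, which is why assembled copies need comparing across independent assemblies. Her sequence, however, was read directly from one flank-anchored amplicon, so no such substitution could occur. She can apply the formula as it stands and report a range.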